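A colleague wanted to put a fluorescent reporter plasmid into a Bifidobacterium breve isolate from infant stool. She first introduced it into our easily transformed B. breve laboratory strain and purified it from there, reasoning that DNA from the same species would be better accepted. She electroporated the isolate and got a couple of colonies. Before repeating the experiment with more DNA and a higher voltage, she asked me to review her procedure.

I would change the plasmid's source first. Restriction–modification systems vary within a species, so the laboratory strain cannot be assumed to give even partial protection. Its methylation may leave the isolate's restriction sites exposed, and may also attract enzymes that cut methylated DNA, although that mechanism is inferred. Such plasmid can transform worse than unmethylated DNA. How often this happens is unknown.

She should retransform the verified construct into dam⁻ dcm⁻ E. coli and purify it there, since ordinary cloning strains add their own methylation. She can then use 0.5–1.5 µg per 100 µL of cells. A restriction-deficient derivative of the isolate itself, with methylation intact, would be better still, but she has none.

If she wants to keep her donor, she should test equal amounts of both preparations on one batch of the isolate, in triplicate, with a no-DNA control. Efficiency is colonies divided by the product of micrograms used and fraction plated. The donor earns its place only by beating unmethylated DNA. If both fail, she should also check that the replicon is compatible.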